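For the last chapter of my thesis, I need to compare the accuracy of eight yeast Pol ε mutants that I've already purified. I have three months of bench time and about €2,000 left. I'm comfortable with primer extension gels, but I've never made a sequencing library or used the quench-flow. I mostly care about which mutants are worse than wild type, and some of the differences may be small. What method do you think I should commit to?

I'd commit to the lacZ gap-filling assay, provided you can get the M13mp2 phage and strains promptly. You copy a gapped template, transform E. coli and score mutant plaques. It captures selectivity and proofreading with all four dNTPs competing, needs no library or quench-flow, and has published yeast Pol ε values for comparison.

- Spend the first month making gapped DNA and testing wild type, exo-dead and unfilled substrate. The substrate is the awkward part, so ask an experienced lab for some.
- Use the next six weeks for three independent reactions per enzyme, starting at 100 µM of each dNTP at 30 °C. Confirm complete filling on agarose, and score plates blind.
- Aim for about 100 mutant plaques per enzyme, which should resolve twofold differences above background. Mutant frequencies answer your question, so Sanger sequence only if money remains.

Wild type sits near the assay's background, so very mild mutators may remain indistinguishable. Report those with upper confidence limits.

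If the controls haven't separated by week four, switch to steady-state misincorporation gels for two or three mispairs. Those are the better first choice if your mutants are all in an exo-dead background. Simple drop-one-nucleotide gels are quicker, but I wouldn't trust them to rank small differences.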